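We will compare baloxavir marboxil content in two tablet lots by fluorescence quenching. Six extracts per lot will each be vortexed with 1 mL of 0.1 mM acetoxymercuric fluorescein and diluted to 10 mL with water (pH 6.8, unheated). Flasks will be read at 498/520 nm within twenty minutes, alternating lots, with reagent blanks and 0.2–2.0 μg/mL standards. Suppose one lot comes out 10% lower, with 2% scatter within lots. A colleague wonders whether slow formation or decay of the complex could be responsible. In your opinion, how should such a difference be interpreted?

What I am really measuring is fluorescein emission lost when something interacts with the mercurated reagent, presumably the drug through its sulfur. The standards span about 0.35–3.5 μM against 10 μM reagent, so the reagent is in excess. A lower result means that one lot's extracts quench less.

Could timing do that if the lots were identical? A complex might form or decay over minutes, but alternating twelve extracts across twenty minutes separates the lots' average reading times by under two minutes. A 10% gap would need drift of roughly 5% per minute or more. That would spread the results within each lot far beyond 2% and show an obvious trend with reading order. Drift small enough to fit the observed scatter would contribute well under 1% between lots. It could shift both lots relative to the standards, but would barely affect their comparison.

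I also wonder what would quench with no drug present. Thiols, iodide or a pH shift could, and a reagent blank would not reveal them. However, ordinary tablet excipients offer little that binds mercury strongly, they are heavily diluted here, and two lots of one formulation should contribute nearly the same background. They would have to differ by a tenth of the drug signal, which seems unlikely. Hydrolysed drug retains its sulfur and might still respond, but that would tend to hide a loss of intact drug rather than create this gap.

I would interpret the result as a real difference of about 10% in extractable baloxavir marboxil content, with a rough 95% interval of 7–13%, assuming the extracts were independently prepared. Slow formation or decay of the complex is not a credible explanation with this reading order and scatter. Whether either lot fails specification is a separate question, requiring comparison with the label claim by the validated release assay.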